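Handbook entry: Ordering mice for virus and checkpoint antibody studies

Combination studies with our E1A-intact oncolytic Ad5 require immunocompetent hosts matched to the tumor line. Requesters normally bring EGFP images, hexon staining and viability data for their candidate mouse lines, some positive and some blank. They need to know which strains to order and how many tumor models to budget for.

1. Obtain E1A blots before ordering, because blank lines may be infected, raise MHC I and CD80, and respond in vivo.
2. Sample at 24 and 48 hours, using up to 1,000 PFU per cell. Include immediately washed cells to reveal carryover.
3. Budget for every line making new E1A, since that demonstrates entry. Remove top-dose negatives only when a permissive human control validates the assay.
4. Order matched hosts for a virus-only pilot first, because the evidence is limited to one model and entry does not guarantee efficacy.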